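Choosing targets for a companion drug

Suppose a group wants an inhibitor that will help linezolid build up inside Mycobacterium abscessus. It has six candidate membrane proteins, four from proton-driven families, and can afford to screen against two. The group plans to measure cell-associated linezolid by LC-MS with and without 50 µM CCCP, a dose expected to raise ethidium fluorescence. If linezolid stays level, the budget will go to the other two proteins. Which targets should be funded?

This rule could discard a useful target. In M. abscessus ATCC19977, 50 µM CCCP raises ethidium without detectably raising linezolid, yet depleting MAB_2303, from the proton-driven MmpL family, does raise the drug. A level reading therefore supports only the statement "no detectable CCCP effect".

A workable basis for choosing is to test each gene. Confirm that knockdown sensitizes cells, then deplete each protein by inducible CRISPR interference for 18–24 hours, alongside uninduced cells, a non-targeting guide and same-family non-hits. Incubate at OD600 7.5 with 20 µM linezolid for four hours, wash twice cold and measure by LC-MS. After normalizing both signals to an internal standard, calculate A = pellet signal / (initial medium signal × optical density).

Look for A(depleted) / A(undepleted) above one across biological replicates. Then ask whether a guide-resistant operon lowers accumulation again while a similarly expressed, predicted inactive version does not. That pattern identifies a protein that limits accumulation, although it does not prove pumping.

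Keep all six candidates until these measurements are available, and fund the two best supported by them.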